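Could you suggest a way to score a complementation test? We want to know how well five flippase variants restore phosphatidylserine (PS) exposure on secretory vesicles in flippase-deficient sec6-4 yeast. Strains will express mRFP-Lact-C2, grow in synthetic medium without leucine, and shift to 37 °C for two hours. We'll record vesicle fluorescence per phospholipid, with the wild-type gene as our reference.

You will be using a bulk reading to follow one of its ingredients. When other ingredients hold the total up, the one you care about can vanish almost unnoticed. In mice fed fish oil, a drug can deplete a tumour's cancer cells without measurably shrinking it, probably because fluid and dead tissue fill the space.

Fluorescence is your tumour size, and exposed PS your living cancer. A dead variant could therefore appear to retain most of its function.

Lact-C2 vesicles carry an unexplained, medium-dependent signal even without PS. In synthetic medium it can approach two-thirds of normal, though evidence for that size is thin. A variant reading 70% might then support only 10% of normal exposure.

Include sec6-4 cho1Δ, which makes no PS, carrying the probe and empty vector. Grow everything in the same dropout medium with 1 mM ethanolamine. For each independent preparation, score (variant − cho1Δ)/(reference − cho1Δ), and report any variant matching cho1Δ as having no detectable exposed PS.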